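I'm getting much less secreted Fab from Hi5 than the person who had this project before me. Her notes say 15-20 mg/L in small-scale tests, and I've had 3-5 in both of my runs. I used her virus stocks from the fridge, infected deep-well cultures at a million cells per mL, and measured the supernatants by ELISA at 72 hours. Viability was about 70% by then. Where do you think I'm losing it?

I'd suspect the virus stocks first. Baculovirus loses titer over months in the fridge, especially without serum or in the light, so you may be infecting at a much lower MOI than she did. Viability of 70% at 72 hours doesn't prove a good infection, since Hi5 struggling in a block can look the same.

Amplify her earliest stock in Sf9 at low MOI, about 0.1, for three to four days. Then compare old and fresh virus at 1:30, 1:100, 1:300 and 1:1,000 on Hi5 at your usual density, with uninfected controls. Well-infected cells should stop dividing within about a day and swell by a few microns. If fresh virus or a larger dose restores yield, you have your answer. If heavy and light chains are on separate viruses, titer both and vary the ratio, because unequal decay limits assembled Fab.

My second suspect is the culture, particularly if her small-scale tests were in flasks. Run a 25-mL flask alongside the block at one matching dose. If only the flask does well, or uninfected wells lose viability, reduce the fill volume or improve the shaking. Hi5 are large and settle readily, so look for sediment right after stopping the shaker. In 2-mL, 96-well blocks with round wells and U-bottoms, they need about 1,200 rpm on a 3-mm orbit, as do swollen, infected Sf9 if you amplify there. Use her medium and mid-log cells above 95% viability, and thaw a new vial if yours are clumpy or aren't doubling daily. Sample at 48, 72 and 96 hours, since a falling concentration suggests degradation and calls for an earlier harvest.

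Also check that your numbers are comparable with hers. An IgG standard or a different capture antibody can shift a Fab ELISA severalfold, and she may have measured purified protein by A280. If any of her Fab remains, spike it into spent medium and measure several dilutions. You can do that while the virus amplifies.

If yield stays low, blot pellet and supernatant for both chains. Fab accumulating in the cells points to folding or chain imbalance, while little anywhere despite good infection suggests the stock has lost its insert. In that case, remake the virus from verified bacmid.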